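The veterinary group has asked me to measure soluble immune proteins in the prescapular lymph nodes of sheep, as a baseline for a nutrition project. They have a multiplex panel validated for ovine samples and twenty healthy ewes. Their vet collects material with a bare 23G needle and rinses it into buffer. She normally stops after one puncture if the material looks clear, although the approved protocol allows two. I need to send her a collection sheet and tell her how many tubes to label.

Clear material tells me little about protein yield. Those few microliters will end up about a hundred times weaker, and stopping at one puncture could leave me with sparse, inconsistent profiles. The opening flush of a second pass is the better starting bet, even with some blood in it. However, that preference rests on thin evidence from human neck nodes, so sheep need their own pilot.

I will ask for eight aspirate tubes per ewe. She should sample one node twice, changing needles, and rinse each needle into four tubes with 1 mL of ice-cold PBS apiece. I will spin them for five minutes at 400 g and store the liquids unpooled at −80°C, because the later rinses would weaken the first.

A ninth tube will hold a matching needleful of that ewe's capillary blood in 1 mL of PBS, treated identically.

For the first few animals, I will compare both opening flushes on overall abundance, correlation between ewes, and the number of proteins detected there but not in blood under one rule. Then I will use the better pass throughout.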